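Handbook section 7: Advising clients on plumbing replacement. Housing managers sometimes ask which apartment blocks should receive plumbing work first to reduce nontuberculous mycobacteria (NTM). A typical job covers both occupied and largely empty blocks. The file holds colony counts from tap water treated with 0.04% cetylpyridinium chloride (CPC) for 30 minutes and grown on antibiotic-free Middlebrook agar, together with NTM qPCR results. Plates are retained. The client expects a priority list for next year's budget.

Never issue priorities from unidentified colonies. Where background bacteria are plentiful, CPC survivors can take over the plate. The busiest plates may be less than a tenth NTM, while those from clean taps are three quarters NTM or better, so raw totals can misdirect the budget.

1. Obtain paired first-draw and fully flushed samples with heterotrophic counts and disinfectant residuals, because occupancy alone does not predict failure.
2. Mark samples with thousands of heterotrophic CFU/mL as suspect. This guide is unvalidated, so compare it with your identifications. High qPCR clears no sample, since stagnation can encourage both NTM and competitors.
3. Culture suspect water at several volumes to obtain 1–300 colonies per plate. Try antibiotic-containing medium in parallel, checking recovery because antibiotics can also inhibit NTM.
4. Select at least 10% of colonies, randomly or in proportion to morphotype abundance, because choosing for variety distorts the fraction. Take more when NTM are scarce. Zero in 30 random picks still permits roughly 10%.
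5. Identify the picks by MALDI-TOF with a mycobacterial library and positive control. Extract by bead beating, because mycobacterial walls are tough.
6. Record NTM, other organisms, unidentified isolates and failed subcultures separately, since the last two may conceal NTM. Follow up unknowns by acid-fast staining or sequencing.
7. Multiply each sample's presumptive CFU/L by its NTM isolates divided by its isolates analyzed. This step can cut a count tenfold or more. Never transfer fractions between blocks or flush stages, because selectivity varies with the water.
8. Build the priority list from the adjusted values, showing presumptive counts and numbers analyzed so that the client can judge the evidence.
9. List blocks with low adjusted counts and high qPCR as unresolved, giving both results and noting compromised culture. Do not drop them from consideration. Culture loses NTM to overgrowth and CPC, whereas qPCR also registers dead cells.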